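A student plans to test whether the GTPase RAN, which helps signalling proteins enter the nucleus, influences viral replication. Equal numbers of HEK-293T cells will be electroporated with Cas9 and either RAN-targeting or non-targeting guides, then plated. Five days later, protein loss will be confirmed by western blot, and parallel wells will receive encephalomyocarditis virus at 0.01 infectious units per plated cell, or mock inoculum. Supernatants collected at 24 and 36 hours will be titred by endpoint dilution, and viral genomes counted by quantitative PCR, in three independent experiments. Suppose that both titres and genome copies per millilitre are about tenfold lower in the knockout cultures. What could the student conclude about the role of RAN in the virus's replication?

I'll picture a cell that has just received the RAN guide. Within a day or so its gene is cut, and over the next few days its stock of RAN dwindles. RAN drives most nuclear protein import and export, and also supports spindle assembly and nuclear envelope formation. The cell therefore loses the ability to supply its nucleus, export ribosomal subunits and divide properly. By day five, if the protein really is gone, it is probably arrested, dying or already detached. Meanwhile, the control cells have kept doubling roughly daily.

Could that account for tenfold less virus? It takes only a little over three missed doublings to make a tenfold gap in cell number, and there are five days before infection, plus another 24 to 36 hours before harvest. Even a smaller gap would suffice if the survivors translate poorly, since this cytoplasmic virus depends on their ribosomes. Equal plating doesn't protect against this. The inoculum is also based on cells plated, so the depleted wells receive more virus per living cell but offer far fewer hosts for subsequent rounds.

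The planned checks wouldn't separate these explanations. A blot loaded by equal protein hides cell loss, and titres and genomes per millilitre both fall when there are fewer producers. The mock wells could reveal the problem, but only if someone counts them.

I would conclude only that RAN-targeted cultures yield less virus, most likely in large part because they contain fewer and sicker cells. A specific role in replication isn't established. The student should measure viable cell number and protein synthesis at infection and harvest, then use brief inducible degradation or partial knockdown that leaves both intact. Infecting matched numbers of viable cells, measuring single-cycle yield per cell and including a RAN rescue would make a remaining deficit interpretable. Dividing the present titres by cell count would not correct for sick survivors.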